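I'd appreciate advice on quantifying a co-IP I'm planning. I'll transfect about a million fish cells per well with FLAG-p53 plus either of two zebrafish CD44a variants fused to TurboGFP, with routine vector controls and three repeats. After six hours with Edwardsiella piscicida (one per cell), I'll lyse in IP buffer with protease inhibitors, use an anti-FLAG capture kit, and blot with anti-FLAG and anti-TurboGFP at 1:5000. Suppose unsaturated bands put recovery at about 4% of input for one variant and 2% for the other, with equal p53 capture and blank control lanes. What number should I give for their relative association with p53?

Let's start with the arithmetic. Each recovery is already divided by its own input, and p53 capture is equal, so we have 4% over 2%, or two. Now suppose that number turned out to be wrong, and let's ask what we could have missed.

The fusions might bind the resin or FLAG rather than p53. To erase the difference, that background would have to account for about half of the stronger band. We would readily see that much in the lanes containing each fusion with empty FLAG vector, which the routine controls should include, and those lanes are blank. Both variants also carry the same TurboGFP, so the tag is an unlikely source of the difference.

What blank lanes cannot reveal is limiting bait. If p53 were saturated and one variant were expressed at twice the level of the other, equal bound amounts would give a twofold difference in percentage recovery. Nothing here suggests that, and our input lanes let us check it directly. With comparable inputs, we can set it aside.

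We should report about twofold greater co-recovery with FLAG-p53 for the first variant, at 4% versus 2% of input. We calculate the ratio within each repeat and give the geometric mean with its spread. That describes relative association in lysates of these infected cells, and should not be presented as a twofold difference in affinity or as proof of direct binding.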